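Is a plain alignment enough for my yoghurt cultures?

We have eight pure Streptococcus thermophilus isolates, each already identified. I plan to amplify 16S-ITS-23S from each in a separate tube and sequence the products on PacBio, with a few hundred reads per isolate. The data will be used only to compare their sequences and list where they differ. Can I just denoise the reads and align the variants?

Best answer: These reads arise when primers copy the ribosomal operons in a tube and software filters the sequenced copies into variants. With a mixed community, people then treat read counts as abundances. That is where trouble can occur, because an abundant genus can receive no reads despite being detected in other samples. The finding is tentative and doesn't hold in every lab, so people interpreting zeros should try their own workflow on a mock community containing their targets.

Your tubes each hold one identified organism, and you are comparing only the sequences you obtain. You have no zero count to convert into an abundance ceiling. If an isolate gave no reads, you would see a failed reaction and repeat it. A mock community for genus recovery, or a second profiling assay, would add nothing to your question.

So yes, go ahead. Trim the primers, denoise and remove chimeras as usual. Keep distinct, well-supported variants within each isolate, since operon copies in one genome can differ. Then align the variants and list the substitutions and gaps.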